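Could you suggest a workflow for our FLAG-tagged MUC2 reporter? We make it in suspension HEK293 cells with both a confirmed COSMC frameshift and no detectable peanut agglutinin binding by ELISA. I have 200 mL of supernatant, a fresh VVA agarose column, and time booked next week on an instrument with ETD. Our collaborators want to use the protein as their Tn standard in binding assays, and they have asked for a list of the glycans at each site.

The customary route is VVA capture followed by a Tn-only search, but both steps can conceal core 1. Losing the chaperone COSMC leaves the synthase gene intact, and traces of core 1 may persist below your ELISA's sensitivity. Findings elsewhere are mixed, so let your spectra decide.

1. Purify with anti-FLAG resin or Jacalin.

2. Above all, include both HexNAc (+203.0794 Da) and Hex1HexNAc1 (+365.1322 Da) as variable Ser/Thr modifications, allowing combinations up to full occupancy.

3. Unless you desialylate, add NeuAc forms (+291.0954 Da apiece) when m/z 274.092 or 292.103 appears.

4. Support each core 1 call with m/z 366.140 and a 162.0528 Da gain over the all-Tn precursor. Use ETD to exclude galactosylated core 3, which matches core 1 plus Tn in mass, and flag unresolved positions as ambiguous.

5. Review peptide and any intact spectra for extra hexoses, quoting abundances only approximately.

Ask your collaborators whether their standard must be free of core 1. If so, produce it in cells lacking the synthase, C1GALT1, and analyze that batch too.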